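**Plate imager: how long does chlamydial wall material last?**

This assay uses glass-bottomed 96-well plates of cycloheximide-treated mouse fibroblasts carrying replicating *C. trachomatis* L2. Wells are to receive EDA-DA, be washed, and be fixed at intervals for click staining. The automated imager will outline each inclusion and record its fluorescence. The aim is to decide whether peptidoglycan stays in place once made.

The customary layout follows washed wells in plain medium and reads a level trace as stability. However, washing leaves reusable label behind. Rings go dark within an hour of MreB inhibition and light up again after drug removal, with no probe added.

1. Pulse with 4 mM EDA-DA for 2 hours, wash, and fix baseline wells to establish the starting signal.
2. Give one group 125 µM MP265 for 1 hour to block incorporation. Excess D-Ala-D-Ala is no substitute, because relabeling continues in its presence.
3. Keep a matching group drug-free, to show net retention with MreB working.
4. Rinse spare MP265 wells and fix them after 30 and 60 minutes without drug or probe. A rebound reveals stored or recycled label, though it does not establish fast turnover.
5. Export integrated intensity per inclusion, because growth alone lowers the mean.
6. Compare the groups. The inhibitor could be exposing normal turnover or causing breakdown itself, so enter any drug-dependent decline in the results sheet as "loss under MreB inhibition."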